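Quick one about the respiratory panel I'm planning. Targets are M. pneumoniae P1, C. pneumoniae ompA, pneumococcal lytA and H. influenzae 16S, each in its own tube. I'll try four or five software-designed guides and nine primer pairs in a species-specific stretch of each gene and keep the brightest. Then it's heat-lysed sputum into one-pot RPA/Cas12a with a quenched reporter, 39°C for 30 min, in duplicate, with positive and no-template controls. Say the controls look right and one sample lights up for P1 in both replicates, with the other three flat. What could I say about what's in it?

An RPA/Cas12a tube lights up after two recognition steps. Both primers have to amplify a stretch of DNA, and the guide then has to match a sequence inside it before Cas12a cuts the reporter. RPA tolerates some mismatches, so it's natural to wonder about all the other bacteria in sputum, but a false signal would need one of them to carry both primer sites with the guide target between them. That's very unlikely for a species-specific stretch of P1. Ordinary oral flora and your other three targets lack the gene, and the closest counterpart is in M. genitalium, which is a different sequence and rarely turns up in sputum.

So, with good controls and both replicates positive, you can say the sample contains M. pneumoniae DNA. Report C. pneumoniae, pneumococcus and H. influenzae as not detected, meaning absent or below those assays' limits. The flat tubes also tell you the lysate isn't cutting the reporter by itself. In someone with compatible symptoms, that supports M. pneumoniae infection.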